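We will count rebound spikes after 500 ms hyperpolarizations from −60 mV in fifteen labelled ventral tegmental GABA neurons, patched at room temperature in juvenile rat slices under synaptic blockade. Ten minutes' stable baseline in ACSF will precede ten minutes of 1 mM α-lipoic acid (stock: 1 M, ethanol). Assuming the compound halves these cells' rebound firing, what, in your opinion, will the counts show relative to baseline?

From the neuron's side, the experiment begins at break-in, when pipette solution starts replacing its cytoplasm. Each 500 ms hyperpolarization from −60 mV relieves inactivation of T-type calcium channels and may recruit Ih, so that release produces a rebound. Over twenty minutes or more, dialysis could weaken this response and exaggerate an inhibition. However, T-type currents are relatively resistant to washout, and room temperature slows deterioration. A cell that has been stable for ten minutes is unlikely to lose anything like half its spikes spontaneously in the next ten.

When the solution changes, the cell meets both lipoic acid and, from the thousandfold dilution, 0.1% ethanol, or about 17 mM. This concentration can be pharmacologically active in the ventral tegmental area, so the solvent could contribute to the change. Synaptic blockade removes much of its indirect action, though, and direct effects on rebound channels should be modest at this dose. To hide a halving, ethanol would have to roughly double rebound firing, and to mimic one it would have to remove half the spikes. Neither is likely, although it could shift the exact percentage.

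The cell also receives 1 mM of a carboxylic acid. In ordinary gassed ACSF with about 26 mM bicarbonate, this lowers bath pH by only roughly 0.02 units, far too little to matter. Over the next few minutes the compound exchanges into the chamber and penetrates the slice, reaching a neuron that should still be healthy and able to rebound.

The counts should therefore fall during wash-in to about half of baseline, for example from four spikes per step to two, with coarser changes in cells that fire only one or two. The last few minutes of application give the best comparison, using the same starting potential and comparable hyperpolarizations. Including 0.1% ethanol in the baseline would sharpen the estimate, but the expected result stands.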